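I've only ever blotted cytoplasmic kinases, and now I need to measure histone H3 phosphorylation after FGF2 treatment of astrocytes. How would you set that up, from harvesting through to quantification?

I'd lyse directly in hot SDS buffer and blot for phospho-H3 Ser10, normalized to total H3. The main change from kinase blots is that histones largely stay in the pellet you normally discard.

- Grow astrocytes to near confluence in six-well plates and starve for 24 hours in 0 to 0.5% serum. This reduces mitotic cells, whose intense phospho-H3 can swamp the response.
- Add 20 ng/mL FGF2 or vehicle without changing the medium, and start with 0, 15, 30 and 60 minutes. Anisomycin at 50 ng/mL for 30 to 60 minutes makes a good positive control.
- Rinse with cold PBS and scrape into 150 µL of hot 2% SDS, 50 mM Tris pH 6.8, with phosphatase inhibitors. Heat at 95°C for 5 minutes and sonicate until no longer stringy. Run a BCA assay before adding reducing agent, glycerol and dye.
- Load 5 to 15 µg on a 15% or 4 to 20% gel, keeping the dye front on. H3 runs at about 17 kDa.
- Transfer to 0.2 µm nitrocellulose in cold buffer with 20% methanol at 100 V for 45 to 60 minutes, since histones can pass through larger pores. Ponceau should show them clustered at 11 to 17 kDa.
- Block in 5% BSA in TBS and incubate overnight at 4°C with rabbit phospho-Ser10 and mouse total H3 antibodies, typically starting at 1:1,000. Choose a C-terminal total H3 antibody so tail modifications don't affect binding.
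- Probe a parallel blot for the dual mark H3K9me2S10ph. Many phospho-Ser10 antibodies cannot bind when Lys9 is dimethylated, and in fibroblasts the EGF response can fall mainly on those tails. Evidence is mixed and astrocytes may differ, so check both marks in your first time course and quantify them separately. Confirm specificity on dot blots of unmodified, K9me2, S10ph and K9me2S10ph peptides.

Detect with two fluorescent secondaries, or use duplicate blots for ECL. Run a lysate dilution series first because total H3 saturates easily. Divide phospho-H3 by total H3, then express this relative to time-matched vehicle across at least three independent cultures.

Probe the upper membrane for phospho-ERK to confirm that FGF2 worked. If ERK responds but both H3 marks barely move, try immunofluorescence, which lets you exclude mitotic nuclei. Acid extraction with 0.2 M HCl is worthwhile only if whole lysates give weak or dirty bands.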